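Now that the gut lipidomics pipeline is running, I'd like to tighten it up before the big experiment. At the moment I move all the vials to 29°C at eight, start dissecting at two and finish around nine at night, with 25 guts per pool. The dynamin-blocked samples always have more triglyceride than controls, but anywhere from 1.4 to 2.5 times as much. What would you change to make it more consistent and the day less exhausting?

Stagger the temperature shifts so that every pool gets the same induction, about six hours. Your larvae currently spend anywhere from 6 to 13 hours at 29°C, which could easily explain the spread. Retention after a dynamin block is transient, with droplets abundant by 6 hours but much reduced by 24, so avoid overnight induction. Your evening pools may already be declining. Plot your existing ratios against dissection time to check, since the exact peak is uncertain and may vary with stage and diet.

For a shorter day, shift one mutant and control pair onto prewarmed food at eight, nine and ten, then dissect at two, three and four. Spread the remaining replicates over other days.

Match larval age and density, alternate which genotype goes first, remove attached fat body and freeze each pool immediately. Normalise triglyceride to phospholipid, and ask whether your facility can manage with 10 to 15 guts, which would roughly halve the dissecting.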